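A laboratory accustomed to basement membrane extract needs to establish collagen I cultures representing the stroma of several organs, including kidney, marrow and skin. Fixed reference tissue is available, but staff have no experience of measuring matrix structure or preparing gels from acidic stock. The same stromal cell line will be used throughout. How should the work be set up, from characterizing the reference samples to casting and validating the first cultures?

Measure the tissues first, then adjust one base recipe toward each. Ask an imaging core for second harmonic images of at least three samples per organ, and extract fiber width, length, alignment and coverage with CT-FIRE, CurveAlign and Fiji. Picrosirius red under polarized light is a cheaper alternative. Fixation alters stiffness, so take mechanical targets from published fresh tissue values.

Unlike basement membrane extract, acidic collagen needs neutralizing. On ice, combine one tenth final volume of 10x PBS, water and rat-tail collagen, adjust to pH 7.2 to 7.4 with NaOH, and add cells last. Set at 37 °C for an hour before adding medium. Have staff practice without cells first.

Reasonable starting points are 1 to 1.5 mg/mL for marrow, 2 to 3 for kidney and 4 to 6 for dermis, which requires concentrated stock. Compression better approaches dermal density.

Cooler setting enlarges fibers and pores, but crowding with polyethylene glycol (PEG) gives larger bundles. Leave marrow uncrowded for the finest fibers. At 100% volume occupancy, try 1000 kDa PEG for short kidney microfibers and 8 kDa for dermal bundles, which also stiffen the gel. Final PEG in mg/mL is M/(2.52 × R³), with M in g/mol and hydrodynamic radius R in nm. Mix neutralized collagen 1:1 with PEG in PBS, both double strength, and wash twice after setting. Pilot this, since denser collagen may respond differently.

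Validate three independent batches, fixed, processed and imaged like the references, against ranges agreed beforehand. Measure stiffness on unfixed gels, and check viability, morphology and contraction on days one, three and seven. Keep the collagen lot, medium and seeding density constant, starting near 100,000 cells/mL, so differences reflect the matrix. If the softest gels pull away, reduce the cell number or anchor them with a polydopamine coating.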